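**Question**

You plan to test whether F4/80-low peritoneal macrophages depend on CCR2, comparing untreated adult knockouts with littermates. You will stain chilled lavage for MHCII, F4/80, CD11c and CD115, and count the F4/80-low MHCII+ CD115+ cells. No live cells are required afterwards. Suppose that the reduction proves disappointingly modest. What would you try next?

**Model answer**

I would question a population defined by one lineage marker. Supposedly exclusive markers often include overlooked cells, whose traits are then misattributed. For example, the astrocyte gene-deletion line Aldh1l1-CreERT2 also targets Schwann cells in the tongue.

Here, dendritic cells bearing CD115 could persist in knockouts, making macrophages seem less dependent on CCR2 than they are.

At rest, the CD115+ CD11c+ subset combines monocyte-derived macrophages with apparent conventional dendritic cells, which CD64 and CD206 cannot resolve. I would repeat with fixation, permeabilisation and RELMα staining, gated against a fluorescence-minus-one control. I would assign its RELMα− cells to dendritic cells, pool its RELMα+ cells with the CD115+ CD11c− macrophages, and compare that corrected count between genotypes.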